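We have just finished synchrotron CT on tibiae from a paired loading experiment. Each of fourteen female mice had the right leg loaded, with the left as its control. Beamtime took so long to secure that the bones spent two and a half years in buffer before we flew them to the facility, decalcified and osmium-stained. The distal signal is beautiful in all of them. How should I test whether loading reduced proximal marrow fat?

The natural first move is to threshold everything and run a paired test. However, pairing cannot cancel damage to one leg. Long-stored, flown tibiae may rupture through the proximal cortex and lose marrow while the distal end still looks perfect. A leaking loaded bone mimics fat reduction, and a leaking control hides it, whatever the scanner.

Code the files to conceal the side. Before interpolating contours, brighten the decalcified wall and inspect the cross-sections for a split with absent or protruding marrow. Your resolution will reveal many narrow vascular canals, which should not count.

Label every tibia intact or ruptured, and tally the labels by side. Within each side, compare the two classes region by region, expecting proximal and total deficits with similar distal values.

Then apply a single threshold and calculate loaded minus control fat. For proximal and total results, use only mice with two intact tibiae. Other pairs can contribute distally if that region is undamaged and the comparison agrees. Report pair counts per region, and plot ruptured bones separately.

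The link to handling rests on limited evidence, so let the images decide each exclusion.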